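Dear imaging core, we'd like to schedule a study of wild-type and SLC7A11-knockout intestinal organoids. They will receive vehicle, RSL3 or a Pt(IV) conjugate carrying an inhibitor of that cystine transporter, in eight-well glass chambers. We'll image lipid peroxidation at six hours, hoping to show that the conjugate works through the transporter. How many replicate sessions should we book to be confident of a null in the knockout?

Before you book, consider that your target also feeds the chemistry that turns your compound on. If a deletion starves the activation step, the response can disappear regardless of how the drug works, and replication will only make that misleading difference more precise.

Your conjugate must be reduced to shed its inhibitor and yield active platinum(II), and blocking cystine import can slow Pt(IV) reduction. The knockout might therefore see little of either, and you would attribute a platinum effect to transporter inhibition. The same doubt hangs over Nrf2 knockouts. Evidence from different labs is inconsistent, and we can't assume that it carries over to organoids, so please check it in a pilot.

No number of flat images will establish the mechanism, even with a bright baseline and a further rise under RSL3. Harvest both genotypes at two, six and twenty-four hours, and wash away the matrix. Submit them for total platinum, to compare uptake, and for LC-MS of intact conjugate and free inhibitor, to compare release. A glutathione kit can't replace this, because the reduction may rely on protein cysteines.

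Then book three sessions with independent cultures as a start, adding chambers for matched free cisplatin, free inhibitor and both together. These need no reduction, so if the pilot shows poorer delivery in the knockout, build the study around them. If uptake and release match, use those sessions' variance to size your original comparison.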